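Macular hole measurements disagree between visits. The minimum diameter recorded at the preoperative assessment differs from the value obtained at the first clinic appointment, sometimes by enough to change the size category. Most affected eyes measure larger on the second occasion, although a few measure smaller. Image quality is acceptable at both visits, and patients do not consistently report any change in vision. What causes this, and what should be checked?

The likeliest cause is real enlargement while patients wait for surgery. Untreated holes often widen over weeks to months, especially small ones, without patients noticing. The few that shrink probably reflect measurement variation, although some holes do narrow after vitreous traction releases.

Have one grader remeasure about 20 pairs, masked to visit and earlier values, and check the following:

- Plot change against the interval between scans. Larger increases after longer waits support true growth, particularly if basal diameter rises too.
- Confirm that each B-scan crosses the hole's center. An off-center slice underestimates size however good the image, so a sparse clinic scan can mimic growth.
- Compare scan patterns. Holes are often oval and widest away from horizontal, so a horizontal raster in clinic can read tens of microns below a preoperative radial scan. Compare the widest slices in the same orientation at both visits.
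- Review caliper placement. Minimum diameter is the narrowest gap, parallel to the RPE and excluding any operculum. If regrading removes the difference, technique was responsible.
- Check that the device and scaling match. A constant ratio between visits suggests a calibration difference.

Differences of a few tens of microns can be measurement noise, yet still cross the 250 or 400 µm boundaries. Regrade some scans twice to establish your own margin.

Use the latest well-centered scan for surgical planning, and record the actual size, scan pattern and date alongside the category. From now on, use the same pattern in follow-up mode, ideally radial scans measured in the widest meridian, and rescan before surgery if the wait exceeds about a month.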